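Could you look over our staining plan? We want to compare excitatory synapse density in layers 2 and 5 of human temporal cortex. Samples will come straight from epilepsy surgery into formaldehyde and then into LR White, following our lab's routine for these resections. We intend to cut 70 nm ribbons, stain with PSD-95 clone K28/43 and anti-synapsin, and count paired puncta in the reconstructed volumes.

Your antibody suits this job. K28/43 loses specific labeling in autopsy cortex and gives dense nonspecific labeling in osmium-treated mouse cortex. Your samples are surgical cortex in formaldehyde and LR White, where it labels synapses well, and you are changing neither tissue source nor processing. There is no reason to screen replacements. Count PSD-95 puncta beside synapsin, expecting real ones usually to span at least two sections, and exclude nuclear signal and lipofuscin as you normally would. Go ahead with K28/43 in both layers.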